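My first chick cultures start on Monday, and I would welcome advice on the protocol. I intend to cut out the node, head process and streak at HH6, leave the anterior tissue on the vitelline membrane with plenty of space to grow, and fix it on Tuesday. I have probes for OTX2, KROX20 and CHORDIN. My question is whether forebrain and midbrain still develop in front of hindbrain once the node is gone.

Close the slot and take away that spare space. Otherwise the neural plate halves can collide and push backwards into the opening, putting OTX2 behind KROX20 through movement alone.

Clear the yolk and saline, then ease the cut edges together with an eyelash knife. Encircle the entire explant closely with small membrane burns, using a soldering iron at about 250°C. Make sure the edges still touch, and note the orientation before incubating. The midline should heal and preserve the order. Only example cultures support this, so check your first batch by time-lapse.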